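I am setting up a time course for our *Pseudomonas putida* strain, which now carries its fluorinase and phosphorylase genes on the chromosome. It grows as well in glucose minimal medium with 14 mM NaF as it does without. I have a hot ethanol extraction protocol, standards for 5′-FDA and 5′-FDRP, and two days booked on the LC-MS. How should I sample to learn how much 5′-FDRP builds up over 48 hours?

After a day or two in fluoride, cultures like yours hold most of their 5′-FDRP in the medium and hardly any in the cells. The phosphate group suggests the opposite, but fluoride can cause membrane damage that growth curves do not reveal. A time course of extracts could stay flat while product accumulates outside.

Make the supernatant your primary sample, with a calibration covering submicromolar levels. Take it, along with the cells and their wash, just before dosing and at around 2, 24, and 48 hours. Track 5′-FDA separately, because it need not follow the product out.

Spike duplicate pellets before the ethanol step to find your recovery. For each fraction, calculate concentration × volume ÷ recovery per milliliter of culture. Plot the three amounts and their sum against time.

At 24 hours, compare propidium iodide fluorescence per unit of cell density in your strain and its parent, each with NaF, 14 mM NaCl, or no addition.

The supporting evidence is slim, particularly for early samples, so let your fractions establish the split. Describe the product as extracellular, since staining cannot tell you whether it leaked or was exported.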